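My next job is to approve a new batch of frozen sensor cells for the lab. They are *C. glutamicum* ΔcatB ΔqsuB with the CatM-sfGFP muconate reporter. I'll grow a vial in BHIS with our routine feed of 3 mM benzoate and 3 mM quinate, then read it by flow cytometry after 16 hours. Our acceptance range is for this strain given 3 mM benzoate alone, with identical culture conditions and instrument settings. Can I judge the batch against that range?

The feed makes me pause, because quinate boosts this reporter's response to benzoate in BHIS-grown ΔcatB cells that still have qsuB. In those cells, a range set with benzoate alone would be too low for a co-fed culture, and I could reject a perfectly good batch for being too bright.

These cells lack qsuB, though. With both compounds at 3 mM, that deletion abolishes the boost, and those are exactly my doses, in the same medium. Whatever the mechanism behind the boost may be, it isn't operating in this culture. The acceptance range also belongs to the double mutant itself, so I'm comparing like with like.

That makes this an ordinary batch test, with no additional cultures to set up. I'll thaw the vial, give it the routine feed and record per-cell green fluorescence at 488/530 nm after 16 hours. If the reading falls inside the existing range, I'll sign off the batch.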